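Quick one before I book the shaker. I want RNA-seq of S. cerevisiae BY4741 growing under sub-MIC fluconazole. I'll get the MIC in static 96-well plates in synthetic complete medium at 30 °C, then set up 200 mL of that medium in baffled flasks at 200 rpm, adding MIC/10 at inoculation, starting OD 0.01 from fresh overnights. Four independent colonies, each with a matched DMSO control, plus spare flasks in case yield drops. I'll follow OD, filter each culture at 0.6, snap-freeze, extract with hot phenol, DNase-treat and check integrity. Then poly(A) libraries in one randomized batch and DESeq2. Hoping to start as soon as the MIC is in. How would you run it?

My first question is whether the cells will still see the intended dose at harvest. Going from OD 0.01 to 0.6 takes about six doublings, roughly nine to twelve hours. Fluconazole is stable at 30 °C, effectively nonvolatile and water-soluble at these concentrations, so I expect little loss to air, glass or foam. Yeast does not appreciably degrade it, and the cells occupy too little volume to deplete 200 mL. Efflux may lower the internal concentration, but that is part of the response you want to measure.

Next I wonder how well a static MIC transfers to baffled flasks. Ergosterol synthesis needs oxygen, and azole endpoints shift with inoculum and reading time, so the flask MIC could differ somewhat. However, the medium and temperature match, a tenfold margin makes strong inhibition unlikely, and your OD curves will reveal any slowing. The response could be modest at MIC/10, but that would still answer your question. Six doublings should also dilute the inherited ergosterol and erase most of the overnight culture's history.

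Could handling distort the RNA? Harvesting at matched OD keeps nutrient use comparable, with glucose still plentiful. Filtering and snap-freezing leave little time for a stress response, and hot phenol extracts yeast efficiently enough that modest membrane changes should not bias recovery. Poly(A) selection leaves behind mitochondrial transcripts and some noncoding RNAs, but retains the sterol, efflux and stress messages of interest. Each flask should yield far more RNA than a library needs, and the matched DMSO controls cover the solvent.

I would book the shaker and go ahead as planned once the MIC is in. I am fairly confident that the risk of a misleading result is low, and that you will be measuring the response to sustained, low-dose fluconazole.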